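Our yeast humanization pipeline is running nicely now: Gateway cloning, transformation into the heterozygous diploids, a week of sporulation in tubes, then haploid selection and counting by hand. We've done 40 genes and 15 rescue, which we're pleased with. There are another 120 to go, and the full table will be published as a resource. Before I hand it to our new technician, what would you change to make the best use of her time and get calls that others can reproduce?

I'd confirm negatives by tetrad dissection before publishing them, since haploid selection can miss real rescue, possibly because background colonies hide weak growth. This may not hold in every setup, so dissect your 25 current negatives first, and budget for all later ones unless none of those calls change.

I'd also move to a 96-well format and score from images against a fixed rule, since tube handling and hand counting take the most time and add the most variation.

1. Batch the LR reactions, minipreps and lithium acetate transformations, and sequence the clones. Carry three independent transformants per gene.
2. Sporulate about 0.5 mL per well in deep-well blocks with breathable seals, shaking hard at 23 to 25 °C. Fresh pregrowth on GNA often brings this down to about five days. Check for tetrads, and use 24-well blocks if aeration is limiting.
3. Run an empty vector for every strain, with a known rescuer and nonrescuer in each batch. Add the yeast gene at least for every negative, though it only shows that strong rescue is detectable.
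4. Spot serial dilutions on haploid selection with and without G418, assuming kanMX deletions. The ratio corrects for sporulation and plating differences, and approaches 0.5 for full rescue when both plates select for the plasmid.
5. Photograph on fixed days, such as three and five, and measure colony number and size in Fiji or CellProfiler. Spread full plates for borderline cases.
6. Use your first 40 genes, after dissection, to set thresholds for rescue, partial rescue, plating negative and uninformative, then freeze them.
7. Confirm that positives depend on the plasmid, using 5-FOA if it carries URA3. True rescues of essential genes won't grow, whereas diploid or aneuploid escapers will.
8. For negative or ambiguous genes, dissect about 20 tetrads on YPD with both controls and allow a week. Recurring G418-resistant, plasmid-dependent spores mean rescue, even as small colonies or third survivors. Call no rescue only if none appear, about 15 wild-type spores carry the plasmid and the yeast gene rescues.

Have her start with about eight genes you've already called, blinded and including weak rescuers. That tests both the new format and the written protocol. If the calls agree, run the rest in staggered batches of about 24, cloning one while another sporulates.

Freeze the transformed diploids as you go, and publish the counts, images, isoform, promoter and temperature with each call. List plating and tetrad results separately, marking undissected negatives as unconfirmed. Rescore the original 40 under the same rule so the whole table is comparable.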